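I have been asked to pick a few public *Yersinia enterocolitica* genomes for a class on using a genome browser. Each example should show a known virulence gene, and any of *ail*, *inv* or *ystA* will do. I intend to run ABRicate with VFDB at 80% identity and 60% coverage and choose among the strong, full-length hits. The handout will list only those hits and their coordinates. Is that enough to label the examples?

Seeing *ail* next to this species makes me stop for a moment. With one database version, these settings overlook it throughout collections of carriers from biotypes 2/3, 4 and 5, even as other genes turn up normally. If I had to say which genomes lack *ail*, or how common it is, I would annotate them and extract the gene, unless my pipeline had already found it in confirmed carriers of the same lineages.

But what will the handout actually claim? It will say that a particular gene sits at a particular position, on the strength of a close match along its whole length. The failure I have in mind drops real hits and does not invent any. An overlooked carrier simply won't be chosen, and I am saying nothing about the genomes or genes I leave out.

So the ordinary screen is enough. I'll choose my examples, copy the contig names and coordinates, put the versions and cutoffs in a footnote, and label the genes straight from the ABRicate table.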